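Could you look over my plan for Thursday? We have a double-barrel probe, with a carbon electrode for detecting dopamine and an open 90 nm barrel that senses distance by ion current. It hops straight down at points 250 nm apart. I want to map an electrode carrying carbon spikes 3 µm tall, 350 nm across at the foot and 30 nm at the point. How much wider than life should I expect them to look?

They may not appear at all. Their sides are about 3° from vertical and barely obstruct the ion current, while their points are smaller than your aperture and pixels. The probe can therefore descend almost to the floor before reaching its setpoint.

Incline both the probe and its hopping axis, starting around 35° above the substrate, so the opening faces the sides more directly. Hops must exceed height/sin 35°, about 5.2 µm. Evidence for this disappearance is limited, so first scan spikes verified by electron microscopy, and inspect them afterward for damage.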